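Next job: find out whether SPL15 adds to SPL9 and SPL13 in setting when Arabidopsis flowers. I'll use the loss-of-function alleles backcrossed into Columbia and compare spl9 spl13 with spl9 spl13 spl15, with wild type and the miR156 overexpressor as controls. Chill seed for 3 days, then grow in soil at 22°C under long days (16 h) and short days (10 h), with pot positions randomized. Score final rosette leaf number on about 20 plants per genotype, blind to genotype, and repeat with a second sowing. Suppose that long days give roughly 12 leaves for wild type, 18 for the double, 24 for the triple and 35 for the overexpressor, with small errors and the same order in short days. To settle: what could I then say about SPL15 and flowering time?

Final leaf number is the rate of leaf initiation multiplied by the time until the apex turns floral, so it measures time only if your genotypes make leaves equally fast. That is doubtful here, because SPL9 and SPL15 redundantly slow leaf initiation, and miR156 overexpression speeds it up. Removing SPL15 from a plant already lacking SPL9 is just where I would expect the rate to rise.

Going from 18 to 24 leaves is a 33% increase. As a rough illustration, a double making 0.9 leaves a day and a triple making 1.2 would both switch on day 20. At an unchanged rate, the same six leaves would mean about a week's delay. A rate increase of a few tens of percent is plausible, so it could explain much or all of the gap. SPL15 may really promote flowering, especially in short days, but the same ranking there cannot separate the explanations, and the overexpressor shares the confound.

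You could say that SPL15 limits the number of rosette leaves made before flowering when SPL9 and SPL13 are absent. You could not yet say that losing it delays flowering, and leaf counts will probably overstate any delay. Record days to visible buds and first open flower in both photoperiods, and count leaves twice weekly to obtain the rate. If the dates are close, dissect apices to time the transition directly.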